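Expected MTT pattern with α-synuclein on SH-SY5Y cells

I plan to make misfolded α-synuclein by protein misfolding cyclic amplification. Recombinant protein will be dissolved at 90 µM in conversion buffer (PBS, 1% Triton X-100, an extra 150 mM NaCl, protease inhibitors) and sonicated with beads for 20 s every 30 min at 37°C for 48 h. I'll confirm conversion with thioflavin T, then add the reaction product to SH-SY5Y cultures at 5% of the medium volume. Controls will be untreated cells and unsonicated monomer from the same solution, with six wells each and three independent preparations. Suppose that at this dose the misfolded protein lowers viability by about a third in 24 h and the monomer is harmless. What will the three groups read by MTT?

I first need to work out what reaches the cells along with the protein. A twentyfold dilution gives 4.5 µM α-synuclein, an extra 7.5 mM NaCl, diluted protease inhibitors and 0.05% Triton X-100. The salt is negligible, and the inhibitors might add some stress, but the detergent worries me.

That much Triton is roughly 0.8 mM, about three times its critical micelle concentration. Cells are permeabilized at around 0.01 to 0.02%, and here the exposure lasts 24 hours. Could something soak it up? Serum would bind some, but would have to remove most of it to spare the cells, which is unlikely. The α-synuclein is outnumbered nearly 200 to one, and sonication won't remove the detergent. Because the monomer comes from the same solution, it delivers the same dose. Lysed cells cannot reduce MTT, so there would be almost no signal left for the aggregates to lower.

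I therefore expect untreated cells to read 100%, with both the monomer and misfolded groups near background, probably below about 10% and indistinguishable. The underlying pattern of 100%, 100% and 67% would be hidden by detergent killing. To recover it, I would pellet the aggregates by ultracentrifugation, wash and resuspend them in PBS, remeasure the protein and compare them with detergent-free monomer at the same concentration. Alternatively, I could make the fibrils without Triton. I would also add conversion buffer alone, taken through the same cleanup, and confirm that it reads like untreated cells before attributing any loss to misfolding.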